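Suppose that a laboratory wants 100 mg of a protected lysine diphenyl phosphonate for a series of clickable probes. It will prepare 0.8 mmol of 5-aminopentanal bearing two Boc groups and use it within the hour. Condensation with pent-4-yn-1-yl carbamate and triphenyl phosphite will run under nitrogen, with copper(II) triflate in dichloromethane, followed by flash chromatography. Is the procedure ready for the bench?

Aliphatic aldehydes deteriorate on storage, but this one is used fresh, so that concern can be dismissed.

More important is that the substrate is kept from reacting with itself only by two copies of one acid-sensitive guard. Duplicating a safeguard adds little when the surroundings attack that kind of safeguard and a single copy is insufficient.

Here a single Boc permits cyclisation, and the copper salt possibly removes the other. Whatever the mechanism, the doubly protected aldehyde yields 5% or less. The batch would supply about 25 mg at best, far short of the target.

The procedure should be rewritten around 5-azidopentanal, which gives about 60–70%, on the evidence of a few examples. Oxidise 5-azidopentan-1-ol, washed free of inorganic azide, with Dess-Martin periodinane for 4 hours, from 0 °C to room temperature. Use a shield and avoid distillation, because small azides can explode. Condense for 16 hours at room temperature, retaining the catalyst and solvent, which are right for triphenyl phosphite. Azide and alkyne coexist provided that reductants are excluded. When the amine is required, stir with polymer-supported triphenylphosphine in THF and water for about 72 hours, then filter.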